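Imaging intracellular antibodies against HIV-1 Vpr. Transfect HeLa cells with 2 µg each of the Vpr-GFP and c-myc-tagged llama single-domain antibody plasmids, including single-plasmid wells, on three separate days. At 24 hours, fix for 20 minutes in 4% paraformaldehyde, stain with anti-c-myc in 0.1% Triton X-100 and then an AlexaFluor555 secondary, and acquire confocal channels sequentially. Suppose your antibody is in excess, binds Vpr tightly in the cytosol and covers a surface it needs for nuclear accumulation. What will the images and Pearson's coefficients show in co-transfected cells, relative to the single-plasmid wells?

The green channel reports where GFP sits, and the red channel reports all accessible myc-tagged antibody, bound or free. Alone, Vpr-GFP should concentrate in the nucleus, often with a bright rim, while the roughly 15 kDa antibody should spread through both compartments. An antibody that did not bind would leave these patterns unchanged.

GFP is about twice the mass of Vpr, so it could conceivably drive mislocalisation or overlap. However, the same tag is present in the Vpr-only wells, so it cannot by itself explain an antibody-dependent shift. Cleavage would have to release much of the GFP specifically upon co-transfection, which is unlikely.

A more relevant limit is that Pearson's coefficient measures shared intensity variation. Two unrelated soluble proteins correlate simply by filling the same space, and excess free antibody dilutes the contribution from complexes. This weakens the coefficient as evidence of binding, but cannot create or hide a loss of green nuclear enrichment.

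Co-transfected cells should therefore show Vpr-GFP redistributed into the cytoplasm, overlapping the diffuse antibody, with a clearly lower nuclear-to-cytoplasmic ratio. The nucleus need not empty, since the roughly 55 kDa complex may still enter slowly. Pearson's coefficient within these cells should be clearly positive, probably high. Single-plasmid wells should give values near zero, but only because one channel contains background alone. The redistribution is the stronger evidence, and an irrelevant myc-tagged antibody co-expressed with Vpr-GFP would supply a meaningful baseline for the coefficient.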